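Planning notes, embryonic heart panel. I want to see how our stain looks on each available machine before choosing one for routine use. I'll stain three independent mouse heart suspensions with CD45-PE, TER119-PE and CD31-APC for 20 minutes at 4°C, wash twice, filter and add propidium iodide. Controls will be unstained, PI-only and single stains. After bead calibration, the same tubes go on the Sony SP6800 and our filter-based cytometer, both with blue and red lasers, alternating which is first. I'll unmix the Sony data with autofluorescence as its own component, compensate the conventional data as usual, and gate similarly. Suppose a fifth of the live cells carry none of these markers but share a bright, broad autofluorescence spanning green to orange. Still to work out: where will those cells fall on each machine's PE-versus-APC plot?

Green-to-orange autofluorescence runs through the PE filter, near 575 nm, and ordinary compensation won't remove it. On the conventional plot these cells will therefore look PE-positive and APC-low or negative, where they could be discarded as blood cells. The Sony can assign that broad spectrum to its own component, so they should fall in the double-negative corner.

Could unequal instrument sensitivity produce that contrast? It might alter the resolution of dim staining, but these cells are bright and both machines will detect them easily. Their position depends on how that light is assigned. The PI-only tube should show the same apparent PE signal conventionally, without any antibody. For keeping this population distinct, I'd choose the Sony.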